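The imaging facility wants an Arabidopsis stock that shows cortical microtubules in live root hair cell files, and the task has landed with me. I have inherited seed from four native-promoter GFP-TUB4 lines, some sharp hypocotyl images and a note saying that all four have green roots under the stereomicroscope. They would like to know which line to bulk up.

Green roots only tell me that the protein is expressed. With ordinary TUB4, I expect the confocal to show filaments in the hypocotyl and a cytosolic glow in the root. I will look, but I should budget for a rebuild. More transformants would probably behave alike, and 35S overexpression harms seedlings.

The useful change is a single residue. Alanine in place of the phosphosite Thr166 lets the fusion incorporate well in roots. My construct will therefore carry roughly 1.5 kb of TUB4 promoter, then GFP, then the complete TUB4 coding region with T166A, numbered without the tag.

I will rank around ten independent lines in hair cell files, using the old stocks for comparison. My score will be filaments crossed divided by transect length, with immunostaining to confirm that they are microtubules. Reports of healthy growth are only descriptive, so elongation, skewing and cell-file twisting must match untransformed controls before I bulk anything. The stock sheet will say that dynamics still need independent validation.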